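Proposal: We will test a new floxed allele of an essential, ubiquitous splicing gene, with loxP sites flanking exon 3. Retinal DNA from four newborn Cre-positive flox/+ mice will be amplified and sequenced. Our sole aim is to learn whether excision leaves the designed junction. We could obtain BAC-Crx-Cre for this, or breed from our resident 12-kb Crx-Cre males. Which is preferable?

Review: A tool named for one cell type often reaches others, and their behaviour is then misattributed. In inflamed mouse skin, for instance, macrophage markers also pick out cells that are probably of another lineage, so macrophages can be credited with their work. The 12-kb driver likewise reaches pigment epithelium and brain. If you were asking what photoreceptors do without this gene, I would require the 219-kb BAC line, since the shorter driver can add disordered retinal layers and systemic illness.

Your conclusion, though, assigns nothing to a cell type. Adhering pigment epithelium may well contribute recombined DNA, but Cre leaves the same junction wherever it acts. The sequence will answer your question whichever cells supplied it. Breed from the resident males and sequence the product as proposed.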